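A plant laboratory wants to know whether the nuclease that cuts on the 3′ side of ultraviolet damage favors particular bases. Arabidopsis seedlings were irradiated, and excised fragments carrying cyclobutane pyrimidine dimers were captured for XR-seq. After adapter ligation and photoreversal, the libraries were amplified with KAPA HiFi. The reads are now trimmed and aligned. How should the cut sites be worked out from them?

Check whether the genome just beyond each read matches the 3′ adapter's first three bases, and discard such reads if they are overrepresented.

The rule follows from library construction. Some fragments escape 3′ ligation, yet KAPA HiFi can amplify them when the primer anneals to insert bases resembling the adapter's start. Trimming removes those bases as adapter. The remainder aligns perfectly but ends roughly three or more nucleotides too near the lesion, and the lost bases reappear downstream as a false nuclease preference.

If ends were indifferent to sequence, matches would occur with probability p = f1 × f2 × f3, the product of those bases' background frequencies in Arabidopsis. So retrieve three downstream bases per read, respecting strand, and divide the matching fraction at each length by p. Because truncation shortens reads, mispriming predicts ratios well above one, highest in short reads.

If you see this, remove matching reads at every length, since truncated and genuine lengths overlap. Their true ends are unknown, so do not extend them. Exclude matching background sites too, or the filter will create an apparent aversion to that triplet.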